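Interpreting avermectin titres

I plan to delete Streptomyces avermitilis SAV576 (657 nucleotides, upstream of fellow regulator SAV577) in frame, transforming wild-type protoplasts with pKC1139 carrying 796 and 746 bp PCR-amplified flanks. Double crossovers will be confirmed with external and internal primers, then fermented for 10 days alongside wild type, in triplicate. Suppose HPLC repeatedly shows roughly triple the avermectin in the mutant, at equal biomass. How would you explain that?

Consider what the cell goes through on its way to becoming your mutant. It loses its wall, takes up plasmid, regenerates, and is grown warm under selection to recover integrants before a second crossover removes the vector. Streptomyces chromosomes can rearrange under such treatment, and your wild type is spared it, so the clone could carry an unrelated change that locus PCR would miss and every replicate flask would inherit. However, that change would have to triple production while leaving growth intact. Such damage more often lowers production or disturbs sporulation, making this a possible but much less likely explanation.

The cell also has to keep expressing SAV577 next door. An unmarked, in-frame deletion leaves no cassette, terminator or premature stop to interrupt it, so ordinary polarity is unlikely. You would need to remove a promoter lying within SAV576 or introduce a consequential PCR error in a flank. Nothing here suggests either, and sequencing the flanks covers the latter.

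By the time it enters fermentation, the cell is many generations past those stresses, with its wall rebuilt and the plasmid gone. What persists is the absence of SAV576 protein. As growth slows and secondary metabolism begins, the genes that protein normally controls run without it, and avermectin accumulates, largely in the mycelium. Your day-10 extract sums that production, and equal biomass means the difference is not simply more cells.

I would conclude that SAV576 is a negative regulator of avermectin production, and that deleting it releases a restraint worth about threefold under these conditions. The titre does not tell you whether it acts directly on aveR or the biosynthetic genes, or indirectly through other targets such as precursor supply. Restoring a single copy of SAV576 is the natural confirmation, and I would expect it to bring the titre back towards wild type.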